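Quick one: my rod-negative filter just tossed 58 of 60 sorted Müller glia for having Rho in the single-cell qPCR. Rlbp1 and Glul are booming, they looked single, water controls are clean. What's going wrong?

Most likely your Müller glia are fine and are carrying rod RNA. Rho is so abundant that free transcripts and rod fragments stuck to glial processes easily trip a yes/no filter. Water controls miss both.

Compare Rho with sorted rods and with cell-free suspension buffer. Signal many cycles later than in rods suggests carryover, with positive buffer pointing to free RNA. Rod-level Rho, Gnat1 and Nrl suggests an attached rod.

Refilter on Rlbp1 and Glul, excluding only cells near rod levels, which should rescue this run. Next time, triturate gently, add a wash and gate on DNA content with Hoechst to exclude hidden rod nuclei.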